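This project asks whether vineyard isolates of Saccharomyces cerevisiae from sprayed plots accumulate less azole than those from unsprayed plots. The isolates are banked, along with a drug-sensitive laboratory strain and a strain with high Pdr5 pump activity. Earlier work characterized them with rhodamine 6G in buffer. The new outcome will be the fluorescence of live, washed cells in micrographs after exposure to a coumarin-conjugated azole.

The loading medium will be validated before any isolates are compared. Both reference strains will receive 1 µM probe for two hours in PBS, PBS with 2% glucose, and YPAD. We expect to select YPAD, because buffer conditions suitable for rhodamine can leave Candida albicans unstained by coumarin azoles regardless of pump activity. Support is limited and may not extend to Saccharomyces.

For YPAD loading, overnight cultures will be diluted 1:50 and shaken for two hours at 30 °C before dosing, with PBS reserved for washing and mounting. We will use the lowest concentration that clearly labels the sensitive reference.

Because the conjugate is an active antifungal, extended exposure may permeabilize cells and inflate uptake. A pilot time course, including a weaker enantiomer if available, will set the endpoint ahead of any abrupt rise or divergence.

Runs with an unlabeled sensitive reference will be excluded. Each image will contribute mean cell intensity minus mean background, averaged per isolate across independent experiments before plot types are compared. Claims about efflux or resistance will require separate rhodamine and MIC measurements.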